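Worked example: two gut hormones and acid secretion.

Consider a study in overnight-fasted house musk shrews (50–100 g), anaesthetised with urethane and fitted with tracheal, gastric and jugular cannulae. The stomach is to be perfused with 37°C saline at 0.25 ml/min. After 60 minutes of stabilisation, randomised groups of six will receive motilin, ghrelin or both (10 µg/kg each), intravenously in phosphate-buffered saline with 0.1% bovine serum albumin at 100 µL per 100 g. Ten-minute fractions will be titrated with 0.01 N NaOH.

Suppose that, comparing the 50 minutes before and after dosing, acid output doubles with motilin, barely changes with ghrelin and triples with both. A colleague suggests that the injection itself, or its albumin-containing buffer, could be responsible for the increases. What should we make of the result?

The result indicates that motilin stimulates acid secretion and that ghrelin, which does little alone at this dose, enhances the response.

Could the injection be responsible? For that to be true, output would have to rise in every group receiving it. The ghrelin group had the same buffer, albumin, volume, surgery and anaesthesia, yet barely changed. That group also argues against a general upward drift with time. To rescue the objection, ghrelin would have to cancel a vehicle effect almost exactly when given alone, yet increase secretion when given with motilin, which is far-fetched.

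The amounts are also small. Each shrew receives 50–100 µL of buffered saline, roughly 1–2% of its blood volume, containing only 50–100 µg of albumin. This is no plausible stimulus for doubling acid output.

We can therefore attribute the increases to the hormones. Motilin adds about one baseline's worth of acid, ghrelin adds almost none, and together they add about two, which is more than the sum of their separate effects.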